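One substituted amino acid in the pore of an ORAI channel can make calcium entry undetectable in a standard assay. Yet stimulated cells go on spiking, whereas cells lacking all three ORAI types soon fall silent. Probably a tiny surviving influx replenishes the calcium stores.

Similarly, tenfold dilution into unlabelled medium is supposed to end radioactive labelling of trypanosome proteins. Some lines keep incorporating label, perhaps from an internal reserve, which hides early protein export. In each case, a process presumed stopped still feeds the measurement.

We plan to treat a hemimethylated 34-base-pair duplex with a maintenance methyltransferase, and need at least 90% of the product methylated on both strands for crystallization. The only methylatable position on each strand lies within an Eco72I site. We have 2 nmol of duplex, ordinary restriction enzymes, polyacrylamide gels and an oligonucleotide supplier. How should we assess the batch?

Any protection assay depends on how completely a small change stops a reaction, and partial stops give misleading baselines. The cases match in logic, though not in mechanism:

- The presumed stop is the pore mutation, the dilution or the first methyl group.
- The remainder is influx, labelling or cleavage.
- The proper reference is channel deletion, blocked protein synthesis or fully methylated DNA.

Someone who assumes that one methyl protects would attribute all fragments to unmethylated contamination, and miss the unfinished product. In fact, Eco72I at 1.8 units per pmol for 16 hours at 37 °C cuts roughly half of hemimethylated DNA, with either strand methylated. Unlike the other leaks, this one is useful, so measure it instead of suppressing it.

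Digest unmethylated, top-methylated, bottom-methylated and fully methylated standards beside the batch, and resolve them on 20% polyacrylamide with 8 M urea. Require complete cutting of the first and resistance of the last. If the hemimethylated standards give a cut fraction h and the batch gives C, the incompletely methylated share lies between C and C/h. With h near 0.5, accept no more than about 5% cleavage.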